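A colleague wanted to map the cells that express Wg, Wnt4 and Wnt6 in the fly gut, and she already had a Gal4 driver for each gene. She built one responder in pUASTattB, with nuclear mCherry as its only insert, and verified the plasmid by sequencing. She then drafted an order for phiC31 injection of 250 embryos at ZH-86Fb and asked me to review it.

Her order can go ahead. The backbone becomes a concern when the insert encodes untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10, which can kill injected animals without Gal4, probably through hsp70 promoter leak. Labs' results differ for Wg, but for those inserts I would request an insulated vector and check survival against a control. Her plasmid encodes only mCherry, so basal transcription would make a trace of harmless fluorescent protein. The Wnt genes merely supply the driver patterns. She should inject as planned, count founders and confirm fluorescence with a driver.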